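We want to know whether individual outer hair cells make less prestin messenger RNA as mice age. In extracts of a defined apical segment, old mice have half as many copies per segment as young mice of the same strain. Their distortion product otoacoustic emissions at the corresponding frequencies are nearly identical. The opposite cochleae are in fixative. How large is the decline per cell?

Prestin RNA in the extract comes from outer hair cells, so copies per segment = cell number × mean copies per cell. Dividing old by young for equal segment lengths gives:

Per-cell ratio = 0.5 / S, where S is the surviving fraction.

Taking steady emissions to mean S = 1 implies that expression has halved. However, old mice that hear well can retain nearly youthful emissions with S as low as about a quarter to a half. Loss can begin in the apex, so low- and mid-frequency recordings offer especially weak reassurance. If S is 0.5, expression per cell is unchanged. If it is 0.25, expression has doubled.

That range has a narrow evidence base and cannot supply your S. Stain the opposite cochleae as whole mounts with phalloidin and for myosin VI. Locate the segment by distance from the apex and count outer hair cells in 100-micrometer fields throughout it, adding fields where loss is uneven. Then use S = old density / mean young density at that location, stating the assumption that both ears age similarly. Without counts, report only the decline per segment.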